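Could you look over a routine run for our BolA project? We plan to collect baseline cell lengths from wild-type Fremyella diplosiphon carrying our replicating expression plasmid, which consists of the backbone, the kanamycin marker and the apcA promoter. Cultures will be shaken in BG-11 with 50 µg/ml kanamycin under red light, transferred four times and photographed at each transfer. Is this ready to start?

With an expression plasmid under prolonged, full-strength selection, I always ask what it makes. High doses probably enrich for cells holding many copies, which becomes deadly if each copy adds to a harmful protein. Put bolA behind that promoter, and this host lyses above roughly 3.5 µg/ml.

Your parts list, though, has no gene behind the promoter. This is the empty vector, so additional copies bring no additional BolA, and wild-type F. diplosiphon carrying it is known to tolerate 50 µg/ml. You are using the standard dose on just the strain it suits. Go ahead with 50 µg/ml through all four transfers.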